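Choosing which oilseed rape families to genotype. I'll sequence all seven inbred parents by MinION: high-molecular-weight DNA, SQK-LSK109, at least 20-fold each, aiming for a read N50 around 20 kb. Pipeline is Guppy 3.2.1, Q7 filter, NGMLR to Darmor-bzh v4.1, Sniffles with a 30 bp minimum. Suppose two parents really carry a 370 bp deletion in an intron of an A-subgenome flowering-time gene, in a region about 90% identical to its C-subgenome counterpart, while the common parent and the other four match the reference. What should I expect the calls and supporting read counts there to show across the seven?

Let's draw one read crossing this intron. It will typically carry many kilobases of flanking sequence, with roughly 5 to 12% error from this chemistry and basecaller. Could those errors create or hide our deletion? They are mostly substitutions and indels of a few bases, which can produce noise near the 30 bp cutoff. Changing this genotype would require many independent reads to lose or gain about 370 bases at the same place, which is implausible. NGMLR is designed to keep such a gap together, although its edges may wobble.

Next we ask whether reads could land on the wrong subgenome. The 10% divergence sounds similar to our error rate, but errors count against both placements, while true differences count against only the wrong one. A 10 kb read through sequence of that identity has about a thousand distinguishing positions, easily outweighing one gap. A few short reads may stray, but hardly enough to change a call.

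Finally, we count coverage. At 20-fold, after filtering and requiring useful flanks, we might have roughly 15 to 20 informative reads per parent, with sampling scatter. Older Sniffles versions require ten supporting reads by default, so a local dip could occasionally lose a call. Because these parents are inbred, nearly every spanning read in a carrier supports the deletion, usually clearing that threshold. Force-genotyping the site in all seven would expose any such miss.

We should therefore expect a deletion call of about 370 bp at the A-subgenome gene in both carriers, each with roughly 15 to 20 supporting reads, more with deeper sequencing, and few or no reference reads. The common parent and the other four should show reference-spanning reads, essentially no deletion support and no call. The C copy should show no corresponding deletion. We would genotype the two families from those carriers.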